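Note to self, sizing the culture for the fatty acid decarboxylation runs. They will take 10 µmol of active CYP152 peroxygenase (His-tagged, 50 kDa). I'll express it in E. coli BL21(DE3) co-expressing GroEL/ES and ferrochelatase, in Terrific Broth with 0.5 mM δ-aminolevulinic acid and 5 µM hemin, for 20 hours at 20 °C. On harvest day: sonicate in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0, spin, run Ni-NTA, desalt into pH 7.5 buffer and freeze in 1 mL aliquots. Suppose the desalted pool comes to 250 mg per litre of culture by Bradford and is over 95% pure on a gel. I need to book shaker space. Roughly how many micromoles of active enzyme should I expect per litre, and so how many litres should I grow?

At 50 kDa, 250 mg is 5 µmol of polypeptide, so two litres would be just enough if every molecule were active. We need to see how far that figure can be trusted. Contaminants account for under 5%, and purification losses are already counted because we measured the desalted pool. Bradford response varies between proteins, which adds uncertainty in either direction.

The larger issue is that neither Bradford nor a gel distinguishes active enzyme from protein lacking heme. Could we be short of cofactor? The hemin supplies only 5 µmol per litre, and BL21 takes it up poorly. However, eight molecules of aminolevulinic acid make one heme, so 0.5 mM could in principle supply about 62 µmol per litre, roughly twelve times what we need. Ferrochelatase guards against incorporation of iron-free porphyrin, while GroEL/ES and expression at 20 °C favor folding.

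The untested assumption in that sum is that the cells turn precursor into heme, and load it, as fast as they make protein. A twelvefold surplus says nothing about either rate, and any soluble empty chains would bind Ni-NTA along with the filled ones. Our figures therefore allow both good and poor loading.

Only experimental results on CYP152 enzymes suggest which to expect. When strongly overexpressed, they can remain about half empty despite all these supplements, although much of the empty protein will still take up hemin in the lysate. Neither fact follows from our numbers, and both rest on a narrow range of enzymes. As planned, we should expect about 2 to 3 µmol per litre, whereas treating the lysate should give about 3.5.

We will therefore grow three and a half litres and allow an extra day. We add 0.02 mg of hemin per mg of total protein to the clarified lysate, leave it cold for 16 hours, spin again and purify as intended. That should provide roughly 12 µmol. Before the runs, we thaw one aliquot and measure correctly ligated heme by its reduced CO difference spectrum, then dose from that value, which also avoids the Bradford bias.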